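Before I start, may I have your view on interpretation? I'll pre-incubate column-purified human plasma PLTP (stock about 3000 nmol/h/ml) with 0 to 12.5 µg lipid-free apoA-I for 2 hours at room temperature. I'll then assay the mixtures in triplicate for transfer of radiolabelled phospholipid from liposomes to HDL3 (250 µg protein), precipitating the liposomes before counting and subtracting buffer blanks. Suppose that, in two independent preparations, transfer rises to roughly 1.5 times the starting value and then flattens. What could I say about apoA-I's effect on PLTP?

Let's put the amounts side by side. Our top dose is about 0.45 nmol of apoA-I, while the HDL3 brings roughly 6 nmol. Could the free protein carry label into the supernatant itself? One microlitre of PLTP transfers about 3 nmol per hour, so we would need roughly another 1.5 nmol per hour. ApoA-I can bind that much lipid, but it solubilises ordinary fluid phosphatidylcholine liposomes slowly, and it adds only 5% to the acceptor protein. That makes direct transfer unlikely, and an apoA-I blank without PLTP would confirm it.

Next, could the plateau mean we have run out of transferable label? With only a 1.5-fold rise, that is unlikely provided we start well within the linear range.

Finally, we have two hours in which purified PLTP could lose activity. Preventing a one-third loss would give the same 1.5-fold difference as stimulating the enzyme, which is plausible and limits our claim about mechanism.

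We can say that pre-incubation with apoA-I increases measured PLTP activity in a dose-dependent, saturable way, by about 50% over PLTP incubated alone. To say whether it stimulates or preserves that activity, and whether the effect is specific, we would add freshly diluted PLTP and an albumin comparison.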